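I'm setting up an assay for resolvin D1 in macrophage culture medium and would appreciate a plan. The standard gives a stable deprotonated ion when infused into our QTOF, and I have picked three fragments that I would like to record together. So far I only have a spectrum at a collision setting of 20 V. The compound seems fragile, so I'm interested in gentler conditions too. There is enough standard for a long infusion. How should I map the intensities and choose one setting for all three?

Use a regular sweep that includes the low voltages. The low end needs special treatment on a Q Exactive HF, where mediator intensities often sit on a plateau below a normalized collision energy of about 18. You are setting volts on a QTOF, so that figure gives you no reason to skip or discard anything.

1. Acquire spectra from about 5 to 45 V in 1 V steps, with 15 to 20 scans each. Hold the source and isolation settings fixed so that only the collision voltage changes.

2. Extract the precursor and fragments within 5 ppm, or a wider window if your mass accuracy requires it. Divide each intensity by the summed intensity in its scan to reduce the effect of spray fluctuations.

3. Fit each fragment separately over the full range. One candidate for a skewed peak is the shifted log-normal curve, I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)). Here E is your voltage, s scales the height, δ shifts the curve, and μ and σ govern position and width. Keep σ and E+δ positive.

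4. Run bounded Levenberg-Marquardt least squares from a grid of starting values, because a single start can settle on a poor solution. Retain the fit with the lowest Akaike information criterion. Your sweep supplies far more than the five distinct energies needed as a minimum.

5. Plot the residuals against voltage and compare them with your replicate scatter. Look especially for consistent misfit at either end, since you need to confirm that this shape suits your data.

6. Multiply the three fitted curves and choose the voltage within the measured range where their product is largest. This penalizes any setting at which one fragment nearly vanishes.

7. Inject spiked medium at that voltage to confirm that all three ions are detectable. If the optimum is low, go ahead and use it.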